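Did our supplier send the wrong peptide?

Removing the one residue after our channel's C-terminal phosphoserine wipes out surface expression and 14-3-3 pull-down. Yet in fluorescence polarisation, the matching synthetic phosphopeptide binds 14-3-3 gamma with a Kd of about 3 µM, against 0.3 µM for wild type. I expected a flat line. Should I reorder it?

Best answer: Such data arise when a deletion impairs both phosphorylation and binding. Cells suffer both defects, whereas synthesis supplies the phosphate.

Expect roughly 3 to 25 times the parent's Kd, here about 1 to 8 µM, although that guide rests on few tails. Your value gives no reason to reorder. Instead, compare phosphorylation of both variants in a brief kinase reaction and on phosphate-affinity gels of cell extracts. Also titrate a related native tail that binds weakly but works. If your mutant binds at least as tightly, affinity alone cannot explain its failure.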